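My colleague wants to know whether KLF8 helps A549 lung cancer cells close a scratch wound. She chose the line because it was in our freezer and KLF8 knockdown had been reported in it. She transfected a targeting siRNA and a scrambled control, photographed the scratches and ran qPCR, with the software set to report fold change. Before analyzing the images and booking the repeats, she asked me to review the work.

Fold changes arise by setting the control to one, however faint its signal, so her readout cannot show whether there was anything to silence. This matters because KLF8 mRNA is nearly absent from untreated A549 cells, despite the published knockdown. The likely outcome is no effect or an off-target one. I would hold the repeats and work through these steps.

First, she should gather untreated or vehicle controls from several unrelated RNA-seq studies of A549 and alternative lines, noting any treated controls or doubtful cell identities. Such data were not selected for a KLF8 result.

Second, she should calculate 1,000,000 × KLF8 value / protein-coding total for each sample and compare it with TBP, a modestly expressed housekeeping gene. Only orders of magnitude are comparable across counts, FPKM and TPM, and a zero counts only if genes like TBP are well detected.

Third, and most importantly, she should change the plan if values sit consistently below about one part per million. Agreement among independent datasets deserves more weight than one functional paper.

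Fourth, she should test our stock beside the alternatives by intron-spanning qPCR, including positive, no-reverse-transcriptase and no-template controls. She should read the raw Ct values and calculate 2^−(Ct KLF8 − Ct TBP). A Ct in the mid-thirties, or five or more cycles behind TBP, is an approximate warning. Antibodies can bind other proteins, so her blot needs one validated on positive and negative lysates.

Fifth, she should resume knockdown only in a clearly expressing line, then confirm protein loss, agreement between independent siRNAs and rescue with an siRNA-resistant construct. Alternatively, overexpression in A549 against an empty vector would test whether KLF8 can drive closure, though not whether the cells normally need it.

None of this proves the published report wrong. Stocks differ, scarce transcripts sometimes function, and stimuli can induce silent genes. Convincing expression under her assay conditions would justify continuing.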